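When does a sensitivity test exaggerate? Heartworm larvae grown in culture stop moving at drug concentrations that barely trouble larvae taken from animals. They wriggle normally beforehand, but are undersized and probably weakened by their upbringing.

Free hantavirus is strongly inactivated by unheated SDS detergent, whereas infected cells can remain infectious after treatment, perhaps because each cell gets too little detergent. Each time, the convenient preparation is the more easily damaged one.

**Exercise**

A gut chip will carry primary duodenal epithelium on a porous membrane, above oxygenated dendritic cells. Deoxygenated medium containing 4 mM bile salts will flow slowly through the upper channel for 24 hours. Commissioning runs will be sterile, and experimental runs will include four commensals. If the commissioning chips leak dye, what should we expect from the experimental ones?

**Solution**

The forecast rests on an incomplete preparation, which may lack a defence present in the finished one. The sterile chip resembles the cultured larva or naked test suspension, and could condemn a workable bile dose.

In static hypoxic cultures, bile and commensals can each wreck the epithelium, yet leave it intact when combined. The colonised chips might therefore hold. However, the mechanism is unknown and flow may change the outcome.

Settle it at the final flow rate, using 0, 2, 4 and 8 mM bile salts with and without commensals. Protection should appear as viability and permeability matching hypoxic chips given neither. Pick the dose nearest 4 mM that passes in colonised chips, regardless of damage from either component alone.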